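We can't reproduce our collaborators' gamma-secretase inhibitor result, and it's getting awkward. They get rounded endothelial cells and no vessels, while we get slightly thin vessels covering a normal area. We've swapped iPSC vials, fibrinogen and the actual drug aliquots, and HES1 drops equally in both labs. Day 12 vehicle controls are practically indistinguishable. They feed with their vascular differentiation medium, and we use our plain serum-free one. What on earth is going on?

My bet is the medium, specifically added VEGF and FGF2, and you may both be right. You've exchanged the other main reagents, and the equal HES1 drop shows that the drug hits Notch in both labs. Matching controls only show that both feeds support vessels while Notch is intact.

There are three ways the feed could do this, likeliest first:

- Their growth factors change what losing Notch does. With added VEGF and FGF2, vessels tend to sprout outward, and without them they assemble inside the spheroids, ending up much alike. Blocking Notch can leave only rounded cells in the first case, but just thinner, shorter vessels in the second. Which factor matters is uncertain.
- Another supplement, such as serum or a TGF-beta inhibitor if they use one, leaves the vessels more dependent on Notch for mural support or survival.
- Their medium promotes fibrin breakdown, which the drug pushes into collapse. Look for softened gels and compare aprotinin use.

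Run both media with vehicle and inhibitor in one lab, splitting a single batch of cells and gels. Use their actual complete medium, and add a third arm of yours with VEGF and FGF2 at their concentrations (typically 50 and 20 ng/mL). Match feed volumes and timing, and include at least three wells per condition. Ideally, have them mirror it, and exchange raw images so that you score the same way.

If the phenotype follows the growth factors, test each alone. If it needs their complete medium, compare full recipes, then remove their supplements in groups and add them to yours. Confirm the culprit across three differentiations, with a short inhibitor dose series. Image daily, watching for sprouting differences around day 6, and stain for cleaved caspase-3 and PDGFRβ to see whether vessels never form, die or lose their mural cells. Add CD43, since round cells carrying endothelial markers can be blood progenitors.

If it follows the lab instead, compare the exact start of dosing, cell density and oxygen, then have one person run it at the other's bench.

I'd tell them, "We think the response depends on the medium. Could we swap bottles?" If it does, report both results and test future compounds in both feeds, since either alone can miss effects.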